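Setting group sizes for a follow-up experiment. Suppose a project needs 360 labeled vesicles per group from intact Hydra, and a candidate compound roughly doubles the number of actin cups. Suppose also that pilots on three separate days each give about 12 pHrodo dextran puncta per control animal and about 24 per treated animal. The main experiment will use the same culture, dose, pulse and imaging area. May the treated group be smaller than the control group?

It may. A smaller group is risky when it rests on cups alone, because gadolinium, for example, can markedly increase cups in intact Hydra without detectably increasing vesicles labeled by a short pHrodo pulse. Here the pilots count the labeled vesicles themselves, and the gain repeats under the conditions to be used. The ordinary calculation applies.

1. Divide the target by the control yield. For 360 vesicles at 12 per animal, you need 30 controls.
2. Divide the same target by the measured treated yield. At 24 per animal, you need 15 treated animals. The cup count is not needed for either figure.
3. Add a few spares to each group, since animals vary and some mounts will be unusable.
4. Keep the pilot's preparation, tracer, timing and imaging area, because the yields belong to those conditions.
5. If you anesthetize in 2% urethane, image immediately, because it is cytotoxic.

Prepare 30 control animals and 15 treated animals, plus spares, and proceed with the main experiment.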